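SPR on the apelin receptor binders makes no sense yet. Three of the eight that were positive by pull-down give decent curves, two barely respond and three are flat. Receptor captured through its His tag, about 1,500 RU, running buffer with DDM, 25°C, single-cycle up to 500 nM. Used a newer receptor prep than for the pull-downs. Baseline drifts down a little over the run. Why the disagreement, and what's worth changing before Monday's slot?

My best bet is that the new prep is partly unfolded or in a different conformation. For Monday, I'd try these in order:

- Repeat the pull-down with both preps, checking for changes in ligand or construct. If only the old prep works, use that or purify afresh.
- Protect the receptor with 0.05% DDM, 0.01% CHS and any ligand used originally, running at 10 to 15°C. Reinject a good binder last to detect decay.
- Extend to 5 µM, since pull-downs can catch weak binders.

Fully active receptor should give roughly 200 to 400 RU, so much lower plateaus suggest mostly inactive protein.

The drift is probably His capture leaking, so subtract blank cycles or switch to biotin capture. If the nanobodies are His-tagged, test them without receptor, because even your good curves could be surface binding.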